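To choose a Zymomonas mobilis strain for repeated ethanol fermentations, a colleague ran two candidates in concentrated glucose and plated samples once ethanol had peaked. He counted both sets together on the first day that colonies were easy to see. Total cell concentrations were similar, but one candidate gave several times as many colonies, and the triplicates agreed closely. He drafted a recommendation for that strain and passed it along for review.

Most of us would also start by reading all the plates on one day, since equal incubation seems fair. However, cells stressed by their own product recover after delays that vary between strains. The apparent loser could have many more survivors that are not yet visible. Triplicates share that bias, so their agreement cannot rule it out.

The recommendation should wait until both counts have plateaued. He should mark existing colonies at every dilution, protect the agar from drying, and record new colonies daily, keeping blank plates equally long. Two successive days without additions in either strain is a sensible stopping rule. He should budget at least five days, although that estimate rests on little evidence and his own counts must establish it for Zymomonas.

Using final counts of about 30–300, he can calculate CFU/mL = colonies / (mL plated × dilution fraction), divide by total cells/mL, and rank on the result. Recovery time should be reported separately, because a slow strain may finish either high or low.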